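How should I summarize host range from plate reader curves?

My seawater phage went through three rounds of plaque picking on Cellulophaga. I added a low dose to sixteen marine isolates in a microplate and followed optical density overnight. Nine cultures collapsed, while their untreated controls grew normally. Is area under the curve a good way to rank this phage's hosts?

It ranks responses to your stock. Even after three picks, that stock could contain two unrelated phages, and a well can collapse whichever one infects it.

Before assigning hosts, sequence the inoculum and search a de novo assembly for multiple well-covered genomes. Use electron microscopy to see whether intact particles fall into different size classes. If you find two of each, compare tape measure gene lengths, which scale roughly with tail lengths, to suggest a pairing. This only helps when the tails differ well beyond measurement scatter. Separate any mixture and rerun the curves with verified stocks.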